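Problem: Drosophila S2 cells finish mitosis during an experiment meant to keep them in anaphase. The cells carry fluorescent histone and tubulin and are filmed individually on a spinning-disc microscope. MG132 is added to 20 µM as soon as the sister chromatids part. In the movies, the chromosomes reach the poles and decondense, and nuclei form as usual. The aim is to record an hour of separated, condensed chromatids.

Most people first thaw fresh MG132 and try to pipette faster. Neither fixes the timing, because in S2 cells addition at onset is roughly 30–60 minutes too late. Cyclin B is gone before inhibition takes hold. Dosing at onset, or 1–2 minutes before, suits human U2OS and RPE1 cells, but each cell type needs a lead time that matches its drug lag.

1. Mark many metaphase cells in drug-free medium, without favouring those about to separate.
2. Take one baseline round, add MG132 to 20 µM, note the time and leave the drug in.
3. Revisit every position about every five minutes, allowing at least two hours.
4. Keep cells that enter anaphase about 30–60 minutes after addition. Expect earlier cells to exit and those still in metaphase afterwards to stay there.
5. Confirm that the chromatids remain separated and condensed, without new nuclei, long after untreated cells exit.

This window rests on few cells at one dose, so check it against the onset times and outcomes in your first session.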